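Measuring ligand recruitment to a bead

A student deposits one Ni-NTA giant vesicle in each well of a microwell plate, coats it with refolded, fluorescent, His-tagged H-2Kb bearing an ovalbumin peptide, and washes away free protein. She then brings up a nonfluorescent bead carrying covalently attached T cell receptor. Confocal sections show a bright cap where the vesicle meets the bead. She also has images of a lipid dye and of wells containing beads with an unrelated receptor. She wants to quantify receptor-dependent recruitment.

The appropriate measure is the ordinary ratio of contact intensity to free-membrane intensity.

The choice depends on what faces the ligand. When two touching vesicles both carry refolded, labeled class I peptide-MHC, the protein can hold them together and accumulate with no receptor present. Such experiments need a ligand-only baseline and separate scoring of each kind of pair. Here, however, each vesicle is coated and imaged in its own well. It never meets a second ligand-bearing membrane, so there are no such junctions to account for.

The analysis therefore proceeds in the standard way. Choose a section through the middle of the cap, subtract the background, and measure the mean intensity along the cap and along a distant stretch of the same vesicle. Calculate E = I(cap) / I(free). Only one fluorescent membrane contributes, so an even coat gives E = 1.

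Confirm that the lipid dye gives a ratio near 1, which guards against folds and optical distortion by the bead. Then compare means across independent preparations. Enrichment beyond that at the unrelated-receptor beads can be read as receptor-dependent recruitment.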